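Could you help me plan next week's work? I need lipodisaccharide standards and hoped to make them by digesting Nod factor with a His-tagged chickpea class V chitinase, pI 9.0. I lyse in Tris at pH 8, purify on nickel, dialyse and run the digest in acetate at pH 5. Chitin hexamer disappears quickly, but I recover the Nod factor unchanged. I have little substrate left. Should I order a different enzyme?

Most people would add more of the same batch, then switch enzymes, trusting the hexamer result as proof of a sound preparation. However, a chitinase can pass that check and still give a false negative on Nod factors. First change the extraction pH, the handling after elution and the assay pH together, because nobody knows which is decisive.

1. Break the cells cold at pH 7.5, well below your protein's pI, in 50 mM sodium phosphate, 300 mM NaCl and 10 mM imidazole. Process empty-vector cells alongside.
2. Bind to nickel resin and wash with that buffer containing 20 mM imidazole.
3. Elute in 1.5 resin volumes of the buffer with 600 mM imidazole, readjusted to pH 7.5.
4. Without waiting, add an equal volume of glycerol and enough 500 mM sodium acetate, pH 4.0, to reach pH 7.0. This takes about 0.47 eluate volumes, but rehearse on blank buffer.
5. Estimate the concentration against BSA on a gel and use the enzyme fresh. Omit dialysis, since strong dilution into the digest lowers the imidazole.
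6. Set up 100 µL containing 25 mM potassium phosphate at pH 7.0, 0.5% DMSO, 10 µg/mL BSA, 60 µM Nod factor and 0.25 µg/mL enzyme. Leave it at 37 °C for 12 hours.
7. Extract with 100 µL of n-butanol, dry the upper layer and take it up in minimal DMSO.
8. Run it on C18 in 35% acetonitrile with 40 mM ammonium acetate. Check by mass spectrometry that any product is the lipodisaccharide you need.

This recipe is proven for a single enzyme, and some relatives work at pH 5. If it fails, test one fresh batch at pH 5, 6 and 7, increase the enzyme with imidazole-matched controls, and try another Nod factor. Only then would I order a replacement.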